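Pain researchers would reasonably expect a mouse designed for removing microglia, the nervous system's resident immune cells, to lose only those. But the CX3CR1 marker that directs removal is also on macrophages in sensory ganglia. These promote pain too, so immediate testing can exaggerate what microglia do.

Plankton surveys meet a similar problem. Primers regarded as exclusive to one diatom genus also match a cold-water outsider, adding a false species to Arctic samples until the products are checked against sequenced references. In each case, "specific" describes only the company in which the tool was tested.

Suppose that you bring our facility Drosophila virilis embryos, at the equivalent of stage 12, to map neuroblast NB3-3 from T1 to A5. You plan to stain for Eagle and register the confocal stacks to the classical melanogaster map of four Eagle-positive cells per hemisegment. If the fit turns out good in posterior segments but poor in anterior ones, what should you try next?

Before loosening the registration, question the list. Eagle is your selecting tool, and an unlisted neuroblast would be your cold-water outsider. Forcing a fit could discard a real cell or give it NB3-3's name.

In melanogaster, stage 12 thoracic hemisegments have five Eagle-positive neuroblasts, and only abdominal ones have four. The extra cell, provisionally NB3-4, is Msh-positive and takes the expected NB3-3 position. For virilis this is a suspicion, so confirm that antibodies to Msh, Engrailed and Deadpan work there, add them, and score some embryos by hand. If the arrangement is conserved, you should see three Eagle-positive, Engrailed-negative neuroblasts in the thorax and two in the abdomen. In that event, build separate templates, and label the Msh-negative cell lateral to NB3-4 as thoracic NB3-3.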